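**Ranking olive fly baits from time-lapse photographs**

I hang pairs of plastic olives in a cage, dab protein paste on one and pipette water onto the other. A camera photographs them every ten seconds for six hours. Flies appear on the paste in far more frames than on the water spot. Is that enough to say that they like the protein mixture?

**Best answer:** Put a dab of plain agar on the comparison olive, matching the paste's volume, and film again. A lasting, damp lump can hold flies without feeding them, so a water spot may greatly understate background occupancy. Start with 1–2% agar in water alone and confirm that it stays attached and raised for six hours. In other cages, offer agar against water, since the blank's own appeal needs checking in olive flies. Randomise positions and compare occupancy within cages, one pairing at a time. Credit the mixture only if it outperforms agar.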